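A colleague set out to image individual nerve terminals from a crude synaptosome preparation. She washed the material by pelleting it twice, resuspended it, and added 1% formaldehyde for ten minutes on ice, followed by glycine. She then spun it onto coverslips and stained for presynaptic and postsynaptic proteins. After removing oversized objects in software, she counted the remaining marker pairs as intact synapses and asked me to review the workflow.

The most important change is the fixative. Even her gentle formaldehyde treatment clumps suspended synaptosomes, and two unrelated particles stuck together can pass her size filter as a convincing synapse.

I advised repeating the preparation in ice-cold PBS without Tris, with one pass through a 27-gauge needle. She should fix for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, from a fresh stock in dry DMSO. Adding 50 mM glycine, pH 7.0, for 30 minutes at 4°C permanently inactivates the excess. An hour on polylysine glass then holds the negatively charged particles firmly enough for staining, without centrifugation or surface crosslinking.

Her washes also matter, because pelleting and waiting aggregate even unfixed material. She should reduce both, then look for particles positive for both VGLUT1 and VGAT. These markers rarely share a terminal, so overlap suggests aggregates.

Support for EGS is qualitative. She should therefore compare brightfield sizes with an unfixed sample at matching density, plate sparsely, and validate her antibodies before counting again.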